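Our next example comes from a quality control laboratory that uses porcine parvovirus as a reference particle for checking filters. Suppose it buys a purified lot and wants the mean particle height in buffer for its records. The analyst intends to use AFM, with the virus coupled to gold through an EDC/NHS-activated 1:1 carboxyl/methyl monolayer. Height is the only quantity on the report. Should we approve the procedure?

We should, and the reason lies in what the particle is made of. Recall when this support misleads us. Some exosomes and enveloped viruses stand lower on it, and attach in smaller numbers, than on mica treated with poly-L-lysine and glutaraldehyde. With the exosomes, even a diameter worked out from volume is only about half as large on the gold. For particles like those, we would begin with the coated mica.

Porcine parvovirus has a rigid protein capsid and no envelope. Its height and coverage are comparable on the two surfaces, so mica offers no advantage for this measurement. It does measure wider on the monolayer, perhaps because it clumps, and we would compare surfaces if the report called for width or shape. But this analyst needs only height.

The procedure is therefore the ordinary one. First, form the mixed monolayer on clean, flat gold and rinse away the free thiol. Second, activate it with freshly prepared EDC and NHS, and rinse again. Third, apply the virus in an amine-free buffer, allow it to couple, and wash off unbound particles with PBS. Prepare a duplicate, along with a chip that receives only buffer, so that you can recognize features belonging to the support.

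Fourth, keep the chips wet and scan several fields in tapping mode, using a soft cantilever, a calibrated vertical scale and the lowest force that tracks reliably. Fifth, level each image with the particles masked out. Finally, measure from the local background to the top of each well-separated particle, and report the mean, the standard deviation and the number measured.

No volume calculation is needed, because nobody has asked for a diameter in suspension. We approve the procedure on the EDC/NHS gold.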